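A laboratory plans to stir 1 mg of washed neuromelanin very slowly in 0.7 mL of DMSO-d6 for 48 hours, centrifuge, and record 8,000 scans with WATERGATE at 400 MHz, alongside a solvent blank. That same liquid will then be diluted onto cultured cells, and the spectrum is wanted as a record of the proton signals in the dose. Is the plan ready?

The usual fear, that water will swamp so dilute a sample, is met by WATERGATE suppression.

A subtler issue is that one extraction collects a solid's own components together with whatever clings to it. In photosynthetic complexes, for instance, loose carotenoid that survives purification can be mistaken for built-in pigment. Neuromelanin's first extract can similarly show an aromatic peak at 7.2 ppm that disappears on re-extraction, which is why assigning peaks to the pigment requires repeated extracts and diffusion measurements.

That error, however, needs a claim about what belongs to the pigment, and this laboratory makes none. Loose compounds may well be present, but the cells will receive them too, so they belong in the record.

The plan can run as written. Transfer only clear supernatant, keep the long acquisition because only about 5% dissolves, and label the spectrum as that of the administered extract.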